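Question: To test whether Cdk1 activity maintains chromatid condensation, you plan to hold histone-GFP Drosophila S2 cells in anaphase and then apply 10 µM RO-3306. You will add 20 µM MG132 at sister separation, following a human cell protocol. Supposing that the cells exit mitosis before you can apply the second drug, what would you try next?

Model answer: The time allowed for inhibition comes from another system, and any slower response will be scored as absent. Likewise, Toxoplasma repair mutants that survive atovaquone seem dead at the usual endpoint because they clear host cells late. Here exit is the endpoint, and it would wrongly suggest that MG132 cannot arrest S2 cells. It acts slowly in them, probably owing to slow uptake.

As exit cannot be postponed, I would dose earlier. I would mark many metaphase cells, add 20 µM MG132 and keep those entering anaphase about 30–60 minutes later, confirming that approximate window in the first run. After 30–60 minutes of arrest I would add RO-3306, which should trigger almost immediate exit.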